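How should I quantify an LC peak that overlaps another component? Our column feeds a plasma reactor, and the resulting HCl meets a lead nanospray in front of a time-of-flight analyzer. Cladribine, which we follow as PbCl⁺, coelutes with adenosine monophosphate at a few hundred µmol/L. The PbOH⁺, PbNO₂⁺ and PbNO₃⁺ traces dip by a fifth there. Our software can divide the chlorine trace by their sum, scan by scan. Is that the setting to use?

Leave it off, because it will exaggerate your peak. The nucleotide yields phosphoric acid in the plasma, producing PbH₂PO₄⁺, which is thought, though not proven, to keep making PbCl⁺ from HCl. Lead's preference for chloride in water, reflected in its formation constants, broadly carries into the gas phase. Your dip is therefore likely to be around three times the real suppression.

Chromatograph a cladribine standard alone and with your nucleotide concentration. Multiply sample areas by the ratio of the first area to the second, then verify recovery with a spiked sample.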